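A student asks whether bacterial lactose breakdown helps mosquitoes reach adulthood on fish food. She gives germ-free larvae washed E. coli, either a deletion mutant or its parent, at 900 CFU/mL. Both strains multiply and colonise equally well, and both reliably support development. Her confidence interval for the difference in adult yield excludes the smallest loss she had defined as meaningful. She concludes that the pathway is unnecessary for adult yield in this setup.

Question 1: When can equal yields conceal a useful pathway?

Answer: This can happen with inocula near 10⁸ CFU/mL, probably because the introduced cells provide nutrients that bacteria would otherwise make from the diet.

Question 2: Does that apply to her larvae?

Answer: No. Starting at 900 CFU/mL, the bacteria had to produce nearly all their biomass from the food.

Question 3: What should she do next?

Answer: She should report her conclusion with its interval, dose and diet. Growth and colonisation were normal and a meaningful loss is excluded, so no retest is needed.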